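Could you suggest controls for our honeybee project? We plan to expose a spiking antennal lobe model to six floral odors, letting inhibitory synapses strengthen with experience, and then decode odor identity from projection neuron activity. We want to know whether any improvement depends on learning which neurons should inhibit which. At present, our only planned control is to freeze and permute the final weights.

Before-and-after accuracies like these come from networks differing in both wiring and overall inhibition. In simple three-stimulus integrate-and-fire simulations, stronger inhibition alone delivers nearly the whole gain, although freezing and permuting weights sends decoding to chance. Permutation therefore cannot settle your question, and six odors need their own test.

Draw fresh weights from your starting distribution, then multiply the inhibitory ones by the final inhibition-to-excitation strength ratio divided by the initial ratio. Leave plasticity off. Compare initial, trained and rescaled networks using identical odors, separate readouts and held-out trials. Report whatever gain rescaling recovers as not requiring learned wiring.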